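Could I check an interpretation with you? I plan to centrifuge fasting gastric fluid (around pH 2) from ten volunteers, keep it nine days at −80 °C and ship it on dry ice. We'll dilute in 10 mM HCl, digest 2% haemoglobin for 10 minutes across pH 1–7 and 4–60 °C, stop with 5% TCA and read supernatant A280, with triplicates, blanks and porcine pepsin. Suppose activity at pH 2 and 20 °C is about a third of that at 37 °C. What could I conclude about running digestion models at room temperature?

My first thought is whether the pepsin might lose activity during storage and shipping. It is fairly stable at pH 2, though, and nine days at −80 °C followed by dry ice is gentle treatment. Besides, you're comparing the same thawed fluid at two temperatures. Even if a fifth of the enzyme died, both readings would fall by a fifth and the ratio would stay put. Freezing would have to change the surviving enzyme's temperature response, and there's no good reason to expect that.

Is the size sensible? A threefold change over 17 degrees works out to roughly 1.9-fold per ten degrees, which is ordinary enzyme behaviour, and your blanks account for material that was already TCA-soluble.

So yes, you could conclude that a room-temperature model substantially underestimates the rate of gastric protein digestion, by about threefold for haemoglobin at pH 2. It would need roughly three times as long, or three times the pepsin, to match the early digestion seen at body temperature. I'd run the models at 37 °C.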